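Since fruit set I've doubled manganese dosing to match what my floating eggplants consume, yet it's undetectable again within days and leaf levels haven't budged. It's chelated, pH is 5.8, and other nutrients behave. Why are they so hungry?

They probably aren't hungry. In floating systems, much of the manganese that leaves solution can be missing from the plants, sometimes over half during fruiting, so depletion is only an upper bound on uptake. Chelate and pH 5.8 don't rule this out. It may be precipitating, or bacteria may be turning it into insoluble oxide, but the cause is uncertain. Fruit and new growth do take some, and the share varies too much for a fixed discount. For actual uptake, sum dry mass times measured concentration for leaves, stems, fruit and roots.

Go back to your original dose, split into two or three additions a week, and judge it by the youngest fully expanded leaves. Roughly 50 to 250 mg/kg dry weight with no interveinal yellowing means they have enough, whatever the solution reads. If they are low, bypass the tank with a spray of about 1 g/L manganese sulfate in the evening, trying a few plants first and repeating after two weeks if needed.

To check for deposits, look for dark brown film on roots, walls or airstones. If a vitamin C solution clears it within minutes, manganese oxide is likely, though losses can also occur with white roots and clear solution. For firmer evidence, aerate two plant-free jars of freshly dosed solution at pH 5.8, one with tank scrapings and one with boiled scrapings, and test filtered samples after four days. Greater loss with live scrapings points to microbes.

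Clean out any deposits between crops, and avoid pH crashes or aeration failures meanwhile, since either can release manganese from them.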